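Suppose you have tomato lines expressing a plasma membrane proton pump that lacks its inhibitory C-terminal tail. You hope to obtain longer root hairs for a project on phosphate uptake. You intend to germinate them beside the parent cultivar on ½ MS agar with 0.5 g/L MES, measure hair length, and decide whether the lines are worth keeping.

**Why might short hairs mislead you?**

Young Arabidopsis seedlings with truncated AHA2 acidify this lightly buffered medium and end up with shorter hairs than wild type. Given 10 mM MES, they have the longer hairs. Whether tomato behaves this way is an open question, so check before trusting one medium.

**How would you check?**

Raise the lines and their parent on both 0.5 g/L (about 2.5 mM) and 10 mM MES, each starting at pH 5.7 with equal potassium. Measure hairs that have finished growing on seedlings of identical age. Using seedlings or plates as replicates, test the genotype-by-buffer interaction, which asks whether the gap between genotypes changes with the medium.

**What should you conclude from the outcome?**

If the gap stays the same, verify with a microelectrode that pH holds at the root surface, then investigate other causes. If it narrows or changes sign, describe the trait as dependent on buffering and carry the lines forward on both media. Test them in soil before claiming any benefit there.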